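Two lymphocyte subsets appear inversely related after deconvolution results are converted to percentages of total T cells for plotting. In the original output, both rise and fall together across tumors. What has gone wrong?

The conversion has almost certainly created the inverse relationship. Dividing by total T cells removes the shared variation in infiltration and forces the subsets to sum to 100%. If there are only two, their correlation must be exactly -1. Nothing here suggests that the deconvolution failed.

Choose the plot to suit your question:

- For abundance, plot the original estimates against each other and report their Spearman correlation.
- For the balance between subsets, plot their log ratio per tumor. Flag tumors with almost no T cells, where ratios are unstable, and check that any pseudocount doesn't drive the result.

You can keep the percentages to describe composition, with the denominator labeled and total T cells shown alongside, but they aren't evidence that one subset displaces the other.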